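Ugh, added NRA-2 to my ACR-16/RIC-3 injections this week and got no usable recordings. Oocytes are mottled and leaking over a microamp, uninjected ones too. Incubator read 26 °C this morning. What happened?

The oocytes almost certainly got too warm. They keep best at 16 to 18 °C, and a night or more at 26 °C can readily cause mottled pigment and huge leaks. Since the uninjected cells died too, you can't blame NRA-2 or the injections, and the experiment is still untested. Cells leaking a microamp won't recover, so discard them.

Before injecting again, I'd check these in order:

- The incubator may have a changed setpoint, a poorly closing door or failed cooling. Some units only heat and simply follow a warm room. Leave a logger or min/max probe in a beaker of water on the shelf overnight, and use another cooled incubator or a wine cooler if it won't hold temperature.
- The medium may have become contaminated, especially in the warmth. Cloudiness or a smell would suggest that, but replace it anyway with filtered ND96 or Barth's at pH 7.4 to 7.6 with 50 µg/mL gentamicin. Use new dishes, change the medium daily and remove dying cells promptly.
- The batch may also have been poor or overdigested with collagenase. The quickest test is to ask whether anyone kept cells from the same frog elsewhere. If those died at the right temperature, use another frog and shorten the digestion.

For the repeat, inject ACR-16/RIC-3 with and without NRA-2 into the same batch, about 20 cells each, keeping the ACR-16 and RIC-3 amounts identical and leaving some cells uninjected. Your frozen cRNA should be fine. If you can, split each group between two incubators so that another fault doesn't cost you the week.

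Check a few uninjected cells before recording. You want sharply divided pigment and a holding current below about 100 nA at -60 mV. NRA-2 may itself reduce ACR-16 currents, so smaller responses in healthy cells could be a real result. If only the NRA-2 group turns leaky next time, cut that cRNA three- to fivefold.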